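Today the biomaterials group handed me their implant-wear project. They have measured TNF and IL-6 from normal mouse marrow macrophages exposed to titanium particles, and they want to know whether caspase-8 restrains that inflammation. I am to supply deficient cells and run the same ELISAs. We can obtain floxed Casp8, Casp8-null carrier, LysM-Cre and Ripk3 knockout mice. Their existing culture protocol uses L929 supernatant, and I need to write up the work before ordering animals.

My biggest decision is how to get deleted cells with their signaling preserved. Ordinarily I would pair a floxed allele with a null, but that marrow in L929 medium can fail to produce deleted macrophages. Possibly one excision removes caspase-8 while progenitors still depend on it, and escapers take over. Two floxed copies may delay the loss enough. I also won't default to Ripk3 knockouts or continuous necrostatin-1, since both can mask cytokine differences.

1. I will breed Casp8 flox/flox LysM-Cre donors and Cre-negative flox/flox littermates, excluding the null allele entirely.
2. I will grow marrow in DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL recombinant M-CSF. That is roughly five times the usual dose, but I won't reduce it without comparing both yield and deletion.
3. On day 6, I will seed six-well plates at 1.75 million cells per well. I will test the differentiated cells by PCR and immunoblot, and compare numbers and macrophage markers between genotypes.
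4. On day 7, I will apply particles, keeping untreated wells and a 10 ng/mL LPS reference. Parallel wells will get 30 µM necrostatin-1 at stimulation to test RIPK1 dependence.
5. I will collect at 3, 6 and 12 hours for cytokines and LDH, because deficient cultures show extra death even at rest.

With LPS, I expect higher TNF and IL-6, lower IL-10 and IL-12/23p40, and IL-1β release without ATP. The titanium response is an open question. Z-IETD-FMK is no shortcut, since it does not faithfully mimic deletion.

Labs have had uneven success, and neither the timing idea nor the dose requirement is established, so I will pilot genotype and medium together. If yield or deletion stays poor, I will consider a Ripk3- or Mlkl-deficient background with matched controls, accepting that the phenotype may change. I won't extend this recipe to germline or early hematopoietic deletion.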